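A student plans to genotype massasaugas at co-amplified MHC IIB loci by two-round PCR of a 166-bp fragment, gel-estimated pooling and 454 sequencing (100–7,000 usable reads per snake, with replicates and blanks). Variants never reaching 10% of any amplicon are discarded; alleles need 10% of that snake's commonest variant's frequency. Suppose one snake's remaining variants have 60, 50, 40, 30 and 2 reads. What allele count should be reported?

Your per-snake cutoff is 10% of 60 reads, or 6 reads. The variants with 60, 50, 40 and 30 reads clear it comfortably, while the one with 2 reads reaches only 3.3% of the commonest. Surviving the first filter just means that it reached 10% in some amplicon, possibly another snake's.

Gel-estimated pooling gives uneven depth, so I would ask whether 182 reads could hide an allele. A fifth allele amplifying as well as your weakest accepted one should give roughly 25 to 30 reads, and sampling alone would almost never reduce that to 2. It would have to amplify about five times less efficiently than that allele to hover near the cutoff. A primer mismatch could do this, but nothing here suggests one, and deeper sequencing would not fix it. Because the cutoff is proportional, deeply sequenced snakes will not accumulate extra alleles simply by yielding more rare errors.

The two PCR rounds also do more than amplify and tag. Incomplete products can prime on related alleles to form chimeras, and handling first-round products can carry sequences between samples. To inflate this count, however, an artefact would need 30 reads, about 16% of the total and half the leading allele. That is unlikely for a short, 166-bp fragment, and your replicates and blanks provide a check. Slight carryover or tag misassignment is a much better explanation for the 2-read variant, which the rule already removes. Gel staining and band estimation mainly affect how much of each snake's product enters the pool, with little effect on the proportions of its equally sized alleles.

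Report four alleles for this snake. That implies at least two co-amplified loci in a diploid, although these reads cannot assign alleles to particular loci or establish the exact locus number.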